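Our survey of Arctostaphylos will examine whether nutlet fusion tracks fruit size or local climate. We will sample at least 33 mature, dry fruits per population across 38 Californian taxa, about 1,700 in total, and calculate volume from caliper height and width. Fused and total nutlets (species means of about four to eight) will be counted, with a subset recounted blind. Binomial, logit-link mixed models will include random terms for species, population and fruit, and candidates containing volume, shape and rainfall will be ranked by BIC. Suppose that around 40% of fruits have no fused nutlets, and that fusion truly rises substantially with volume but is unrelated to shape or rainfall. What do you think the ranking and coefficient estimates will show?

The volume-only model should rank first, with a clearly positive volume coefficient and an interval that excludes zero. In models that also contain shape or rainfall, those coefficients should be near zero, and the volume estimate should change little.

The many fruits without fusion raise the question of whether there is more variation than the model allows, which would make the estimates look too precise. However, 40% zeros is unremarkable with so few nutlets per fruit. With six nutlets and a fusion probability of 0.15, a simple binomial already gives about 38% zeros. Higher average fusion can produce the same share when species, populations and fruits differ, and the random terms allow for exactly that. Small fruits will also supply many of the zeros through the volume effect itself. Any remaining misfit would have to inflate the true uncertainty severalfold to erase a substantial effect measured in 1,700 fruits across 38 taxa, and nothing here suggests that.

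BIC charges about 7.4 units for each extra parameter, taking fruits as the sample size, while an irrelevant predictor improves deviance by only about one unit on average. Models adding shape or rainfall should therefore trail by roughly six units per term, and those omitting volume should fall far behind. The supported reading will be that larger fruits have a higher proportion of fused nutlets, with no evidence for an independent effect of shape or rainfall.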